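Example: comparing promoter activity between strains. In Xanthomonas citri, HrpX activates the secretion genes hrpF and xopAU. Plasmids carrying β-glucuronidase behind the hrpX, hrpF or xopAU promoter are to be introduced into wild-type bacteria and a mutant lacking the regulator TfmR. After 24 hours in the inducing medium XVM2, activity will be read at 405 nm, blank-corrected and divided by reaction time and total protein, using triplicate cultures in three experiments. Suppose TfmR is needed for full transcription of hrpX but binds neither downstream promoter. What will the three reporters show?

Without TfmR, hrpX is transcribed less, so there is less HrpX to activate hrpF and xopAU. TfmR need not bind either promoter for its loss to reach them, and 24 hours in XVM2 allows ample time.

Could the mutant simply make or retain less GUS from any promoter? Dividing by total protein largely cancels differences in growth or overall synthesis, GUS is a very stable enzyme, and nothing here suggests that TfmR affects its turnover. Any general loss would also push in the predicted direction.

All three reporters will therefore show lower specific activity in the mutant than in the wild type, with hrpF and xopAU falling indirectly through reduced HrpX.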